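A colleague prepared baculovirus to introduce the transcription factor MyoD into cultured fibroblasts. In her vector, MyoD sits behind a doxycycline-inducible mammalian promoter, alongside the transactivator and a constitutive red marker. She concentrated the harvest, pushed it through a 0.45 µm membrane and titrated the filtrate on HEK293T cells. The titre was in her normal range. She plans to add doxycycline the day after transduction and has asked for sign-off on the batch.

Her preparation is sound, and she can proceed once the routine checks are complete.

The question for a reviewer is where the active protein gets made. When insect cells make it and it travels loose inside the viral envelope, putting the concentrate through a membrane can badly impair its delivery, and a normal titre gives false reassurance. Here, MyoD is produced in the fibroblasts after doxycycline is added. The virus serves purely as a gene carrier, a job that survives filtration well. There is no reason to remake it or to set up an assay for packaged protein.

For this batch and later ones, the ordinary workflow stands:

1. Remove cells and debris at 4,000 × g for 10 minutes.
2. Collect the virus at 80,000 × g for 90 minutes, and ease the pellet from each 35 mL into 1 mL of ice-cold sterile PBS at pH 7.4.
3. Filter as she did and dispense into sterile vials. Test one by culture, discarding the lot if microbes appear.
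4. Refrigerate what will be used within a fortnight. Bank the remainder at −80 °C with 5% glycerol, and retest a vial once thawed.
5. Centrifuge a dilution series onto counted HEK293T cells at 600 × g for 30 minutes, then score red cells on the cytometer 24 hours later.
6. Divide one tenth of the cell count by the millilitres of stock needed for 10% positives. This gives transducing units per mL.
7. Run a short dose range on the fibroblasts, whose susceptibility may differ from that of the titration line.
8. Induce as planned and stain for MyoD, including uninduced and virus-free wells.

She has already completed the production and titration. What remains is the contamination check and the fibroblast pilot, both of which she would need for any new gene-delivery stock.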